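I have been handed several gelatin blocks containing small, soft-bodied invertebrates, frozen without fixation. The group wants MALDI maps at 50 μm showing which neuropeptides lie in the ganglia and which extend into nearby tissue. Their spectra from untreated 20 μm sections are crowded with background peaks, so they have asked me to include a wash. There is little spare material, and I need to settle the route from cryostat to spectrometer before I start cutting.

What catches my attention is that soft tissue with no fixation will be wetted and must then get dry again. I would normally reach for nitrogen or the desiccator, but either can open cracks large enough to spoil a 50 μm map. Capillary pressure, roughly 2γ/r for surface tension γ and pore radius r, is the probable reason. Even isopropanol gives about 0.4 MPa at a 100 nm radius, however patiently I evaporate it. I need to avoid the meniscus, so I will borrow the electron microscopy unit's critical point dryer.

After photographing each mounted section, I will give it 10 s in ice-cold 150 mM ammonium acetate, followed at once by 30 s in pure isopropanol. It then goes straight under about 10 ml of isopropanol in the chamber. I will do the washes beside the dryer, since letting the section dry in transit defeats the purpose.

Next I will run in bone-dry liquid CO₂, slowly for 90 s and normally for 30 s, and purge for 4 min, extending that if isopropanol lingers. I will hold above 1200 psi and 31 °C for 4 min, ease down to 550 psi, and vent. The chamber must stay warm so that liquid cannot form again.

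After another photograph, I will sublime α-cyano-4-hydroxycinnamic acid to about 0.2 mg/cm². To improve extraction, I will use a humidity chamber with 1 ml of 5% acetic acid at 85 °C for 225 s.

I expect fewer cracks and localized peptides, though delicate pieces could still detach. The evidence is only qualitative and limited to planarians, so I will first dry adjacent sections each way and score cracks, peptide intensity and signal beyond the tissue. I will also check that the background has gone and that familiar peptides match nuclear-stained ganglia. If ordinary drying leaves these animals intact, I can use it.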